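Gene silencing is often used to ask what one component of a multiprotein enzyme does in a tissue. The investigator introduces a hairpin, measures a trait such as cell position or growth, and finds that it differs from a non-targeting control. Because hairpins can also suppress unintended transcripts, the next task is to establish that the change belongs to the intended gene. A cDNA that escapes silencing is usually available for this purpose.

The design depends on whether the protein can stay soluble and functional by itself. If it needs a partner, restoring it alone may yield little working enzyme, because the endogenous partner, though untargeted, may not suffice for the added protein. A specific phenotype can then be mistaken for an off-target one.

For such proteins, include a rescue that supplies both subunits. Five conditions form the core: non-targeting control, knockdown with empty vector, knockdown with resistant target, knockdown with partner, and knockdown with both. Expression must coincide in cell type and timing. Titrate the target in the partner's presence to the minimum fully effective dose, and examine the partner and the pair without knockdown.

Each rescue is measured against both the knockdown and the control. Recovery confined to the pair supports a specific effect, particularly if silencing the partner gives a similar defect.

How widely this applies is uncertain, and proteins with ample free partner may rescue unaided. A useful preliminary check is to express the target with and without its partner and compare how much remains soluble.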